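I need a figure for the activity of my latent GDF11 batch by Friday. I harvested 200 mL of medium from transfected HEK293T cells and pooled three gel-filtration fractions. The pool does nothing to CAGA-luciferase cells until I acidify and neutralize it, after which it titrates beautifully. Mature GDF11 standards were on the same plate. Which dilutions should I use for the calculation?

Use non-saturating dilutions, but run another plate first. Acid may also activate host material, possibly latent TGFβ, which would titrate just as beautifully and inflate your figure. This background is not well characterized, so test your own batch.

1. Take 200 mL of empty-vector medium through the same concentration and fraction pooling.
2. Give pool, mock and buffer one hour at pH 2.5 and neutralize, saving untreated portions.
3. Titrate each with and without 100 nM GASP1, a selective GDF8/GDF11 antagonist. Verify that it silences a comparable dose of standard.
4. Interpolate on the GDF11 curve before subtracting, since it is nonlinear. Your figure is (unblocked equivalents − blocked equivalents) × dilution factor.
5. Test additivity by checking agreement between dilutions and recovery of standard spiked into activated mock.
6. Expect the signal surviving GASP1 to resemble the activated mock. If it dominates, purify further.
7. Confirm without acid on reporter cells transfected the previous day with the protease TLL2, including mock, GASP1 and no-TLL2 wells. Efficiency may differ from acid.

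Report GASP1-sensitive activity in mature GDF11 equivalents.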